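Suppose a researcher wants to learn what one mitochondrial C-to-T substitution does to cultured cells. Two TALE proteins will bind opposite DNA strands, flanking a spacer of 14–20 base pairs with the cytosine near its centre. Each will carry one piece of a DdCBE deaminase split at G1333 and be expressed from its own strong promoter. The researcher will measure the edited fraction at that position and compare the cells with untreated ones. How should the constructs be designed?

The two pieces are unequal, and the cytosine lies on only one strand, so there are two distinct ways to build this editor. In mouse 3T3 cells, G1333-C on the opposite strand edits better. Hence a heavy-strand cytosine calls for G1333-C on the light-strand TALE, and vice versa. Other cells might depart from this, so sequence both arrangements after a week.

Next, the measured fraction describes one position, whereas the editor encounters the whole mitochondrial genome. High expression drives stray edits there, which target sequencing cannot reveal. It follows that expression should come down. Link the monomers with T2A, insert the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal, or do both. In 3T3 cells, this leaves off-targets around background and target editing two- to threefold lower.

Finally, edits accumulate with time, so four or more weeks of stable T2A-linked expression usually restores high editing. Sequence whole mitochondrial genomes against untreated cells, repeating this after any stable expression, and adopt the reduced-expression editor if both mean and worst-site off-target editing fall below the standard version's.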